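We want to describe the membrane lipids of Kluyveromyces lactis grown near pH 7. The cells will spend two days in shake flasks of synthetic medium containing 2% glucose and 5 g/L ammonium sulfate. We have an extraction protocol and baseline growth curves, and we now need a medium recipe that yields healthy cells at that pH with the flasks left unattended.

Cells assimilating ammonium export protons, so the medium acidifies. Urea alone pushes pH upward and can markedly slow growth, as in baker's yeast. Combining them therefore cancels much of the drift, and 2.5 g/L each of ammonium sulfate and urea preserves growth.

The small remainder needs little buffer, which matters because even about 35 mM citrate-phosphate can cause a long lag at neutrality. Use that mixture in ammonium-free base with 16.5 mM Na₂HPO₄ and 1.8 mM citric acid. Adjust to pH 7.0 and filter-sterilize. Expect a fall of up to half a unit, and verify it in one flask.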